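Dear student,

Anyone sorting zebrafish larvae with the macrophage reporter mpeg1.1:GFP would expect a tube of macrophages. But neutrophils and several other cell types express that gene too. Rechecking the fluorescence only reassures, and sequencing then attributes everyone's genes to macrophages.

Similarly, a surface profile that isolates glial progenitors from spinal cord yields mostly neurons in embryonic rat dorsal forebrain. Stricter sorting can't help, because the neurons really have that profile, and it takes a neuronal stain to expose them. Both labels have been carried beyond the setting where they were exclusive, which brings me to your proposal.

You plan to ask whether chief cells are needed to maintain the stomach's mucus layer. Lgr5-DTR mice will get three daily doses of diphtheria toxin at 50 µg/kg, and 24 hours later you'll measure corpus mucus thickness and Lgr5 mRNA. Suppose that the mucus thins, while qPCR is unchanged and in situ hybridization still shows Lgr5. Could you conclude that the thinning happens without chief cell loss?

Both assays take one gene as proof of identity in a newly injured tissue. Their agreement is worth no more than rechecking the fish cells' fluorescence. Your equivalents of the neutrophils and neurons are surviving gland and isthmus cells, with the difference that these probably raise Lgr5 in response to the killing. You could dismiss a real consequence of losing chief cells as a side effect of the toxin.

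You couldn't draw that conclusion, because Lgr5 mRNA can be undiminished at this point with hardly a chief cell left. Not every lab finds this, so test it in your treated animals. Stain matched corpus regions for gastric intrinsic factor (GIF), adding GSII lectin so that you can tally double-positive, possibly regenerating cells separately. Compare GIF-positive cells per gland with vehicle controls, confirm the loss by histology, and interpret each mouse's mucus against that count.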